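Anyone digesting a lipid drug formulation in a test vessel might expect the final sample to show the greatest loss of drug from the watery phase. In fact, the concentration can collapse within minutes of adding enzyme and then climb again, perhaps because the first digestion products temporarily exceed what the fluid can hold.

An immunologist might likewise trust an overnight comparison of two T cell receptors. But the activation marker CD69 approaches a ceiling, allowing the weaker receptor to draw level and hiding a gap that is plain at four hours. The mechanisms differ, but in each case waiting wears away the contrast.

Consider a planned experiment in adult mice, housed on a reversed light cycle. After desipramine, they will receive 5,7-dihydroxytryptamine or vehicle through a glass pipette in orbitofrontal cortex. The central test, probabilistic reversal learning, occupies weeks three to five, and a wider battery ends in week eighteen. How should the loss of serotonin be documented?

The treatment is brief, and the animals live on for months. Any system able to restore itself will use that time to approach its controls. Week three resembles the first minutes of digestion, while week eighteen resembles the overnight culture, with lesioned mice catching up with shams. An assay left until then might falsely suggest that nothing had been depleted.

In rats, local infusion largely spares serotonin cell bodies, and orbitofrontal content can rise from about 20% of sham at three weeks to about 100% after three months. Medial prefrontal content returns only partway. Since even neighbouring regions differ, recovery in mice is a suspicion that needs a pilot.

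Unlike a digestion vessel, one mouse cannot supply successive tissue samples. Prepare a separate cohort with identical infusions and its own shams, and collect it at week three, adding a week-five collection if the claim requires depletion throughout. For 80% power at a two-sided alpha of 0.05, use 16 × (SD/difference)² + 1 per group. Should the pilot suggest a 60-point deficit and an SD of 30, allow five mice per group at each collection, plus reserves.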